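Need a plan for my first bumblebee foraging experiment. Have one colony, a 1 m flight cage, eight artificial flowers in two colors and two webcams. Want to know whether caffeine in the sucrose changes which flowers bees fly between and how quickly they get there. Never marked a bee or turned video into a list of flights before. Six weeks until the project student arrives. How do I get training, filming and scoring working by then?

Aim to have one marked bee at a time foraging on a fixed array, and score landings by hand first. A list of visits gives you both routes and flight times without needing to track a flying bee.

- In week 1, connect the nest through a clear tube with shutters. Offer 30% w/w sucrose on colorless training flowers and put pollen in the nest. Use flicker-free lighting, about 22 to 25 °C and a patterned floor to help flight control.
- In week 2, mark regular foragers. Hold each in a foam-plunger marking tube and glue a numbered queen tag to the thorax, clear of the wing bases. Let it dry before release. Paint dots are an easier fallback.
- In week 3, train individuals on all eight flowers, about 25 cm apart, with 10 to 15 µl each so that filling up takes several visits. Refill between bouts. Fix one webcam overhead and one at the side, at 30 fps or better, lock focus and exposure, and synchronize with a light flash.
- In week 4, score landings and takeoffs in BORIS, which is free. Convert these to one row per flight, with bee, bout, origin, destination and duration. Automate with motion detection around each flower only if scoring is too slow, and check it against your manual records.
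- In week 5, pilot four to six bees. Record about five baseline bouts, then five with 0.1 mM caffeine (about 19 mg/l) in one color and identical plain sucrose in the other. Balance the caffeinated color across bees, and include plain-sucrose controls because practice alone speeds them up.
- Keep week 6 for delays and writing the protocol.

For the main experiment, aim for 12 to 15 bees per group. If general stimulation interests you more than flower preference, put caffeine in all eight flowers for treated bees instead.

Wipe flowers with 70% ethanol between bouts and let them dry, to remove scent marks. Order a fresh colony for the student, since yours will be aging and have caffeine in its stores.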